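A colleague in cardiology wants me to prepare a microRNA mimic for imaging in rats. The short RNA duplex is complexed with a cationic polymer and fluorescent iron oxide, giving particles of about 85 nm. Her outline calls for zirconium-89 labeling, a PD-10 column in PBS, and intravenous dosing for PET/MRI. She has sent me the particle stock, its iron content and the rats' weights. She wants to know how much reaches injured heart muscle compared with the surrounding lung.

What matters most is the size of the particles after cleanup. These are held together by charge, like siRNA complexes, and desalting into PBS can turn some into micron-scale aggregates. If I inject the pool as collected, those could stick in the lung and spoil her comparison. I should filter it and work out doses afterward.

1. I'll rehearse with stable zirconium, measuring size after labeling, after the column and after filtration. I'll use the least chelator that labels efficiently, since an excess can enlarge particles toward 200 nm, too close to the pore size.
2. I'll wash the column with about 25 mL of PBS, apply the reaction, and collect PBS fractions of roughly 0.2 mL.
3. I'll combine about 1 mL from the tubes where fluorescence and radioactivity peak together, using fluorescence alone in the rehearsal.
4. I'll send that through a sterile 0.22 µm PVDF syringe filter, budgeting for a loss near 20%. A large aggregate signal needn't mean a large loss, because light scattering exaggerates big particles.
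5. I'll accept the rehearsal only if the filtrate has one population with a polydispersity index below about 0.3. On agarose, free RNA should appear with heparin and be absent without it.
6. For the real batch, I'll check radiochemical purity by thin-layer chromatography, then measure the filtrate's activity per milliliter and its concentration against a curve made from her particles. It could be twentyfold weaker than the stock.
7. I'll give each rat a volume equal to dose per kilogram × body mass ÷ filtrate concentration, provided that volume is approved and supplies enough activity for PET and iron for MRI.

This approach rests on a single siRNA platform, and reduced lung trapping is an inference. My rehearsal must establish recovery and cargo retention for her mimic.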